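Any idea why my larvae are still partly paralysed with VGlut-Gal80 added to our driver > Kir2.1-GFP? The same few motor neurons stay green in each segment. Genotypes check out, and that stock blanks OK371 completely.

Your driver probably makes more Gal4 in those motor neurons than VGlut-Gal80 can repress. Blanking OK371 shows that the stock works, but only against OK371's level and timing of expression. Since the green is the channel itself, those cells are probably still silenced, and a few per segment could well impair crawling.

I'd consider these causes, in order:

1. There is too little Gal80 in those cells. Add a second copy, or amplify it with a VGlut-LexA knock-in driving LexAop-Gal80. Rearing cooler may help, but also weakens silencing in the cells you want.

2. Your driver comes on before VGlut-Gal80, leaving Kir2.1 made in the embryo. The signal should then fade from first to third instar. Add tub-Gal80ts, rear at 18°C and shift to 30°C for about a day before testing, with controls treated identically.

3. Those cells barely express this VGlut construct, and were absent or overlooked in the OK371 pattern. Extra copies won't do much, so use the knock-in approach, which follows the endogenous gene.

To separate them quickly, compare first and third instars from your current cross while setting up the two-copy version. Include larvae without Gal80 and keep the imaging settings fixed. Stepwise dimming with Gal80 dose supports the first cause, fading with age the second, and no change with either the third. A fillet stained with anti-GFP and anti-HRP will identify the cells by their target muscles, and is also a sensitive check that your fix has cleared the motor terminals.

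If the terminals are clean and the larvae remain sluggish, the remaining defect probably comes from interneurons or sensory neurons in your pattern. Bear in mind that VGlut-Gal80 can also subtract glutamatergic interneurons, so a full rescue wouldn't by itself implicate motor neurons.

If you can't clear them, try adding a Gal80 from another gene those motor neurons express, since its promoter may be stronger there. Check with your own driver that they go dark and your cells of interest stay green. Otherwise, move to a split-Gal4 that leaves motor neurons out, using a ChAT or Gad1 hemidriver to match your cells of interest.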